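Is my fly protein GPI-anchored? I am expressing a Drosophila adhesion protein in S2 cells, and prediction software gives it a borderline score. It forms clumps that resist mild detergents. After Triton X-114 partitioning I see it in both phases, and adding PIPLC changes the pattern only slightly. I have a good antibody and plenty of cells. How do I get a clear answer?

Denature the lysate in 3 M guanidine hydrochloride before the first separation, then use that separation to remove the guanidine before adding PIPLC. Clumped protein can remain aqueous despite having an anchor, probably because the lipid is hidden. Unfolding addresses that, but simply diluting to 0.5 M guanidine can leave the enzyme ineffective.

1. Make 2% Triton X-114 for lysis and 0.1% for washing, both in PBS, pH 7.4.
2. Lyse one 35-mm well in 400 µL lysis buffer on ice for 30 minutes. Clear at 16,000 × g for 2 minutes at 4°C, and save some for native partitioning.
3. Per reaction, combine 120 µL lysate with 120 µL of 6 M guanidine for 45 minutes at room temperature.
4. Add 150 µL lysis buffer and 1,000 µL wash buffer. Warm to 37°C for 10 minutes and spin unchilled at 21,000 × g for 10 minutes.
5. Remove all the aqueous phase. Add 550 µL wash buffer to the roughly 50 µL remaining and chill until clear. Guanidine is now near 0.04 M.
6. Incubate paired tubes with and without 8 U PIPLC for 2.5 hours at room temperature.
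7. Warm and spin as before. Add 30 µg BSA to each phase, precipitate with methanol/chloroform, boil in SDS sample buffer, and blot equal proportions.

Look for enzyme-dependent loss from the detergent phase, since transmembrane proteins partition there too. The aqueous gain may be small because delipidated protein binds PVDF poorly. Slightly slower migration supports cleavage, and comparing native with denatured partitioning shows whether the anchor was masked.

Reprobe for a known endogenous anchored protein. If it also stays put, add another wash and check your enzyme. These conditions come from limited work on prion mutants, so treat them as a starting point in flies, and do not read an anchored percentage from the bands.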